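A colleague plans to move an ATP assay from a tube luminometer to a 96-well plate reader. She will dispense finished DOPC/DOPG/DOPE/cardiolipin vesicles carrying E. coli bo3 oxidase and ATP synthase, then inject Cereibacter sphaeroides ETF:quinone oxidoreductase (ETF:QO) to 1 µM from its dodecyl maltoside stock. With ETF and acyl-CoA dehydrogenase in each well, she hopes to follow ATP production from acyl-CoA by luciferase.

The injection step needs to change. At 0.5 µM and above, this ETF:QO impairs ATP synthesis when added to finished vesicles, even with NADH as the electron source. It transfers electrons, but in practice the acyl-CoA wells will make no ATP. A plate reader does not alter that, and NDH-2 working by direct addition at 1 µM is no precedent.

Fill the plate with co-reconstituted vesicles instead. Take 400 µL of 10 mg/mL liposomes containing 15 nmol ubiquinone-10 per mg lipid, and treat with 0.5% sodium cholate for 10 minutes on ice. Add 207 µg ATP synthase, then 35 µg bo3 oxidase, then 119 µg ETF:QO. What matters most is that all three are present before the detergent leaves. Hold in 500 µL for 15 minutes at 4 °C. Working cold, desalt, pellet for an hour at 100,000 × g and resuspend in 200 µL.

The ATP yield from acyl-CoA can be just 1% or so of theoretical, so choose sensitive reader settings. Delete the ETF:QO injection and dispense this preparation.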